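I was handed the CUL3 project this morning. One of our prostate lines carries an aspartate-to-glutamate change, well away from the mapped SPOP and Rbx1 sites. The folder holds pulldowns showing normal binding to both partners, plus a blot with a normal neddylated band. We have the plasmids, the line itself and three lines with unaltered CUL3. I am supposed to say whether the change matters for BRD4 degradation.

I am tempted to write "neutral," but nothing in this folder involves BRD4. A cullin can affect how well its adaptor binds substrate, even through a mild, distant substitution. I could be reporting full activity for a ligase that removes no BRD4 at all.

First I need function. I'll titrate wild-type CUL3 to a dose that clearly lowers BRD4 without saturating, then compare vector, wild type and variant with cullin and SPOP expression matched. From normalized BRD4 levels, I'll calculate (vector − variant)/(vector − wild type). One means normal and zero means no effect. If wild type does nothing, I can't use the number.

Next comes the biggest gap, which is whether SPOP holds BRD4 with this cullin present. I'll pull down SPOP in all three conditions and compare BRD4 recovered per SPOP recovered. I must inhibit the proteasome briefly and check that inputs are even, since a failed ligase leaves extra BRD4 that could disguise a weak interaction.

The existing blots then become useful. Good assembly with low recovery suggests poor capture. Good recovery with failed degradation sends me to ubiquitin transfer.

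The other experiment I won't skip is separate knockdown of CUL3 and SPOP in all four lines. BRD4 should climb wherever the ligase works. If it stays flat only in our variant line, with knockdown verified, that pathway is probably already idle. I'd sequence SPOP and the BRD4 degron there too. A kinase inhibitor belongs in the panel only if I can establish that a kinase primes this degron.

Finally, I'll measure half-life, ubiquitination and mRNA, using degron-mutant BRD4 as the negative control. If there is a defect, I'll try rescue with wild-type CUL3.

The precedent is slim and qualitative, with no structural explanation, so I shouldn't presume damage. For now my entry reads, "It assembles normally, and its activity toward BRD4 is untested."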